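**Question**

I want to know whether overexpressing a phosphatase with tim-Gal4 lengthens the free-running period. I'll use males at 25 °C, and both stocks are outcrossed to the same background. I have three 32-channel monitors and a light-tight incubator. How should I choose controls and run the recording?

**Best answer**

Adding a protein raises the question of whether any protein would do the same. If the readout responds to expression itself, controls that express nothing will exaggerate specificity. That happens with day/night activity under tim-Gal4, which even unrelated proteins can shift.

Your readout is period, however. In males with this driver, those unrelated proteins leave period and rhythm strength normal, so the standard parental design suits your question.

Give one monitor each to the overexpressing, driver-only and UAS-only flies. Entrain them together for five days in light-dark, then record about a week in constant darkness. Estimate each rhythmic fly's period, and report lengthening if the overexpressing group significantly exceeds both controls.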